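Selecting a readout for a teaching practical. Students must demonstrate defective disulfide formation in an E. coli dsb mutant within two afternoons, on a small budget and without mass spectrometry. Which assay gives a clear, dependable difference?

Use swimming motility in soft agar, comparing a dsbA mutant with its parent. The flagellar P-ring protein FlgI needs a disulfide, so the parent forms a broad halo while the mutant stays at the inoculation point.

- Prepare plates the day before with 1% tryptone, 0.5% NaCl and 0.3% agar, about 25 mL each. Keep them lid up and move them gently.
- On the first afternoon, students stab fresh colonies halfway into the agar, well apart. Include the parent, the mutant and ideally a complemented mutant, and patch each onto ordinary agar to show that all grow.
- Incubate at 30 °C for roughly 8 to 16 hours in a closed box. A vigorous parent can overrun a plate overnight, so use room temperature or separate plates if necessary.
- On the second afternoon, students measure halo diameters and pool the class results.

Rehearse once with the exact strains, medium and timing. The main trap is a poorly motile parent: MC4100 does not swim, and BW25113 stocks vary, so use a verified swimmer such as RP437 or motile MG1655. Choose dsbA over dsbB, since cystine in the medium can rescue dsbB mutants, and avoid dsbC, which still swims.

Alkaline phosphatase is the best alternative if your parent swims poorly or you want a biochemical measurement, because PhoA needs its disulfides to fold stably. Grow phoA-positive strains overnight in low-phosphate minimal medium without cystine. Assay washed, permeabilized cells with p-nitrophenyl phosphate in Tris at pH 8, then read the yellow product at 420 nm and normalize to time and cell density. Have staff add about 1 mM iodoacetamide at harvest and to the wash buffer, since reduced PhoA can otherwise oxidize during handling and shrink the difference.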